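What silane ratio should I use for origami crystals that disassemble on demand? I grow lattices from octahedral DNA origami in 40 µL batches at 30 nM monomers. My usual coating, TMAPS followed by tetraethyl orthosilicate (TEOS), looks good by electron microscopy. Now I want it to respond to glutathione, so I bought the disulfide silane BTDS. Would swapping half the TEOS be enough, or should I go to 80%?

Swap all of it. Even five BTDS molecules per TEOS can give a coat that glutathione won't dissolve. The likely cause is that TEOS gets there first and forms a protective network with no disulfides to cut.

BTDS grows slowly, so use plenty and be patient. Dilute TMAPS 1:9 in methanol, add 0.75 µL to your batch, and shake at 4°C for 30 minutes. Follow with about 1.9 µL of neat BTDS. Bring the tube to room temperature in steps over roughly eight hours, then leave it shaking overnight.

Give half the crystals three hours in fresh 10 mM glutathione and half buffer alone. Wash both and move them to magnesium-free Tris-acetate-EDTA for three hours or more, including bare and TEOS-coated controls. Your micrographs should show only bare and reduced BTDS crystals collapsing. If unreduced ones collapse, add more BTDS and coat for longer.

Not every lab sees the same thing, and support for this is limited, so run your 80% blend through that check if you're curious.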